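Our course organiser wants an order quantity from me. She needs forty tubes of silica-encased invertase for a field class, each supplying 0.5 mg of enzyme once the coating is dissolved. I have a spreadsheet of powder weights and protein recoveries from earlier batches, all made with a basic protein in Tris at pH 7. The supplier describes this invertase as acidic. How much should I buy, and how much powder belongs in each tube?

I cannot borrow the spreadsheet's yield. An acidic enzyme in that buffer might leave the filter virtually empty, and a modest safety margin would not save the class. My estimate has to wait for a buffer that captures invertase.

The best candidate is 50 mM glycine at pH 7.4, free of Tris and additives, with the pH monitored for drift. It can trap almost all the protein, but is not widely validated. I will buy a sample and compare glycine, Tris and Tris containing 20 mM calcium chloride, with enzyme-free blanks. That means 1 mL at 1 mg/mL, prehydrolysed tetraethyl orthosilicate at 1:50, an hour's reaction, a 14,500 × g spin and a water wash. I will rank them by 1 − (protein in supernatant and wash)/(protein added), ignoring cloudiness.

With good capture, I can budget 0.27 mg of protein per milligram of powder, giving about 1.9 mg per tube and 75 mg altogether. At 2.5 mg of powder per milligram of input, I provisionally need 30 mg. I will confirm recovery and activity before ordering.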